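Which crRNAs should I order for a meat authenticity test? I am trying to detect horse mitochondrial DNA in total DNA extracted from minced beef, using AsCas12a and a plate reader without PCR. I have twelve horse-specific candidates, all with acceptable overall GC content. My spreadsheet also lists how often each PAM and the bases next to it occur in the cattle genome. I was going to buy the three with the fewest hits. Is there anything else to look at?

Rerank all twelve by the first eight spacer bases next to the PAM, read on the guide strand. Favor seeds with about five or more purines, then low GC supplied mainly by adenine. Put pyrimidine-rich seeds, particularly uracil-rich ones, at the bottom.

Cattle DNA will hold up the enzyme wherever a PAM adjoins a seed match, but your hit count says nothing about the time lost at each site. Guides with equal counts can differ severalfold in how much they are slowed. Chasing the fewest hits also tends to select GC-rich seeds, which may fare worse. Use the counts afterward, mainly to flag abundant repeats.

This trend comes from limited work with nanomolar target in synthetic DNA, and your horse target may be far scarcer, so check it. Run your shortlist in triplicate at a realistic target level, with and without the working amount of beef DNA. Subtract no-target controls and read the time to half plateau. The slowdown is the half-time with beef DNA divided by that without. Keep whichever guide is quickest with beef DNA present.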